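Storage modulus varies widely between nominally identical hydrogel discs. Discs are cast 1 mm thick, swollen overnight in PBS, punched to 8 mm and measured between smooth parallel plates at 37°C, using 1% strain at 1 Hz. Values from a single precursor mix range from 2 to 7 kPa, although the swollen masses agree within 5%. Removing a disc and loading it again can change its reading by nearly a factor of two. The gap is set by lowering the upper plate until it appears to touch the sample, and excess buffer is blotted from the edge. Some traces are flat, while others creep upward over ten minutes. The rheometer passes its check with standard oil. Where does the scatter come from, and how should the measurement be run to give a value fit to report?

The scatter most likely comes from loading, since remounting one disc nearly doubles its reading. Setting the gap by eye gives partial contact or variable compression, and smooth plates allow slip. The upward creep suggests drying.

- Use sandblasted plates or adhesive waterproof sandpaper, and zero the gap at 37°C.
- Centre a flat disc under an 8 mm plate, wicking liquid off both faces.
- Lower to a fixed normal force, around 0.02 N, checking for full contact and under 10% compression of the swollen thickness.
- Surround with warm PBS and equilibrate for five minutes.
- Confirm that 1% strain lies within the linear region.

Reload one disc three times, aiming for agreement within 10%. If force control is noisy, use 10% compression instead. Report mean and SD across three independent casts, with loading conditions.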